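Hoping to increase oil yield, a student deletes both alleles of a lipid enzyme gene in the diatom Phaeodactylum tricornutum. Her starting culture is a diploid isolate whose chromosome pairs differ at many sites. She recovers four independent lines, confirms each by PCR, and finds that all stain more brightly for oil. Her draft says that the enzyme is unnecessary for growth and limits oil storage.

The draft may call a necessary gene dispensable and credit it with the effects of thousands of other variants.

**1. Why are four matching lines insufficient?**

Editing can cause chromosome-scale loss of heterozygosity (LOH), and perhaps only cells with LOH survive this deletion. All four could then share a change that PCR misses.

**2. What must she do before making either claim?**

She must sequence the immediate parent, all nulls, single-allele deletions and unrelated edits made the same way. At the parent's heterozygous sites, she plots alternate reads / total reads along every chromosome. Runs shifting from 0.5 to 0 or 1 mark LOH. Calculating 2 × window depth / median nuclear depth in 500-base windows shows whether two copies remain. She then compares boundaries and haplotypes. LOH equally common in controls points to the procedure, while LOH restricted to nulls hints at selection.

**3. What follows if every null has extensive LOH?**

Only that altered background is known to tolerate the deletion. She can test oil storage against each line's own add-back. Testing essentiality requires shutting off a covering copy in verified heterozygous cells and sequencing any survivors.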